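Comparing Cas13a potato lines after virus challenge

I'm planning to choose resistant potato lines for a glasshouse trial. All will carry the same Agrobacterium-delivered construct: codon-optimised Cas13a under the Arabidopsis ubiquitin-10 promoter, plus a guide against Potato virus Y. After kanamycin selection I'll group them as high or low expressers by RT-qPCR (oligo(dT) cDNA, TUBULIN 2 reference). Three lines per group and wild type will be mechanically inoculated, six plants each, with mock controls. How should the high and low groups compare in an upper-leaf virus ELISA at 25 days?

I picture a leaf cell just after rubbing. It has been making Cas13a and guide constitutively, so loaded enzyme is waiting when the viral RNA uncoats. Over the next hours, cleavage competes with replication, and over the following days the contest repeats in neighbouring cells and young leaves. More enzyme should mean fewer successful infection sites and slower spread. The ubiquitin-10 promoter should still be active in upper leaves at 25 days, by which time wild type should be systemically infected.

Could a cell rich in transcript nevertheless be poor in protein? Every line makes the same message and protein in the same background, so translation and turnover should be similar. Insertion site and copy number mainly change transcript abundance, and oligo(dT) priming favours polyadenylated messages. Reversing well-separated groups would need large, line-specific differences in protein yield, which I think unlikely. Protein need not be strictly proportional to transcript for the ranking to work.

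Assuming the guide matches the challenge isolate, I expect the lowest ELISA readings in the high expressers, with some possibly near mock, intermediate readings in the low expressers, and the highest in wild type. Individual lines may overlap, so I would choose those with consistently low readings across their six plants.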